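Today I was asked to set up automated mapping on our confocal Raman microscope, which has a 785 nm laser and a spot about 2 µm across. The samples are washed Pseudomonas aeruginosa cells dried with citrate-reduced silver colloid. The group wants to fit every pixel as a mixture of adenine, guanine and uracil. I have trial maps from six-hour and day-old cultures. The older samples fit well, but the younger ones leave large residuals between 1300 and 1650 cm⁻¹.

I suspect that the fit is missing pyocyanin. Drying seems to free the contents of washed cells, so a secreted pigment can still be the main contributor. It may dominate near 6 hours and barely register at 3 or 24 hours, however green the older broth looks. Finer pixels will not change that, and a nucleobase-only fit would misassign it.

I will measure pyocyanin on our colloid, check its whole pattern, including the bands near 1350, 1560 and 1600 cm⁻¹, and add it to the fit. Then I will start cultures at an optical density of 0.15, sample all three ages, and adjust each to 0.3, with plate counts, because loading changes relative bands. With this small spot, I must average many positions around the ring.

Colloid, medium, filtered last wash and supernatant from an undried cell–colloid mixture will be my controls. Bands confined to dried cells would support release, which remains an inference. Since timing depends on strain and medium, I will run triplicates on three days before fixing the harvest.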